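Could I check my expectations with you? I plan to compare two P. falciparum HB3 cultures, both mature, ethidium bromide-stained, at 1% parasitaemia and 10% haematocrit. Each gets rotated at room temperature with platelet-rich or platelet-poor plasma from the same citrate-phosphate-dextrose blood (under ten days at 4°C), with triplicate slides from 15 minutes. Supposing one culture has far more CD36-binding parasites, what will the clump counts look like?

Let's start with the mechanism. Platelets bridge infected cells largely through CD36, so with stage, parasitaemia and haematocrit matched, more binders should mean more clumping.

Could cold storage create the effect? Chilling activates platelets and can make them aggregate, and we can't subtract that using platelet-poor plasma, which largely lacks them. Nor need it cancel exactly between cultures, since stickier platelets could amplify binding in one more than the other. But stored platelets retain CD36, both cultures get the same preparation, and bare platelet aggregates won't score as clusters of ethidium-stained parasites. To erase a large difference, storage would have to disable nearly all bridging or trap infected cells indiscriminately. Both are unlikely, although absolute counts may differ from those with fresh platelets.

Could both cultures reach a ceiling? With long rotation the gap may narrow, but at 1% parasitaemia infected cells meet gradually, and sampling from 15 minutes should catch the rise.

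So we expect the CD36-rich culture to give clearly more and larger clumps in platelet-rich plasma, increasing with time towards a plateau. The other should clump less, and both should show few or none in platelet-poor plasma. We should score the percentage of infected cells in clumps of three or more, because merging can lower the raw clump number.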